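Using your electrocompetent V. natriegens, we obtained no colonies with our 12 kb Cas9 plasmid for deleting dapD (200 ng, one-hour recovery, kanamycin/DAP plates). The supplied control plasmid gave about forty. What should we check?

Check transformation efficiency first. Forty control colonies leaves little margin, and a 12 kb plasmid could easily give none.

- Compare the control's colonies per µg with the specification. If low, use a fresh aliquot from −80 °C and check the pulse settings. Try 500 ng to 1 µg of desalted plasmid, recover for two hours at 30 °C in prewarmed, salt-supplemented medium, and plate everything.
- Cas9 may be killing transformants. Keep it repressed and supply a repair template.
- Any dapD mutants may die even with 0.3 mM DAP in the recovery medium and plates, possibly because V. natriegens imports it poorly. Before deleting, supply dapD on a compatible plasmid, without the guide target or homology arms.

Run a guide-free version alongside. Colonies only without the guide implicate cutting or loss of dapD, while none with either suggests delivery, backbone compatibility or Cas9 toxicity. If that persists, try conjugation or tfoX-driven natural transformation with a resistance cassette.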